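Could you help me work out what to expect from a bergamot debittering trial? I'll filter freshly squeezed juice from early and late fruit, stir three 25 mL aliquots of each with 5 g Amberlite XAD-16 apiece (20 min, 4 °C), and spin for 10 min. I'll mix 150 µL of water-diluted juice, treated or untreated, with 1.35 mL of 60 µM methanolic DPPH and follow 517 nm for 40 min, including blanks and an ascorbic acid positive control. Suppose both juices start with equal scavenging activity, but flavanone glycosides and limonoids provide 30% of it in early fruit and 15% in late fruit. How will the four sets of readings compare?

Your filtered juice carries flavanone glycosides, limonoids and other scavengers, with ascorbic acid probably supplying much of the remaining activity. Anything left on the filter is missing from treated and untreated samples alike. On XAD-16, the bitter compounds bind to the hydrophobic surface and leave with the beads.

Could vitamin C leave too? It is small and very polar, so it binds weakly, and oxidation should be slight during half an hour in cold, acidic juice. Some will stay in the pore water: 5 g of wet resin holds roughly 3 mL, enough to dilute unbound solutes by about a tenth. Some other phenolics will also adsorb. These losses could lower both treated readings modestly, so the drop won't be an exact measure of the bitter compounds. To erase the difference between harvests, though, they would have to remove nearly all the remaining activity or fall much harder on late juice, and neither is likely.

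The supernatant then meets DPPH at a final 54 µM, giving a starting absorbance of roughly 0.6 in a 1 cm cell. About 27 µM ascorbate would exhaust that, so juice that is too concentrated would make all four sets look alike. Your water dilution handles this. Roughly 20- to 30-fold is a sensible start, aiming for about half bleaching with untreated juice and using the same dilution throughout.

Expect the two untreated juices to bleach DPPH equally and most strongly, followed by treated late juice, then treated early juice. With near-complete debittering, late juice should retain about 85% of its activity and early juice about 70%, or roughly 75% and 62% if wet-resin dilution goes uncorrected. Absorbance at 40 min will run the other way, highest for treated early juice. All four should keep a fast initial fall from ascorbate, with less slow phenolic bleaching after treatment.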